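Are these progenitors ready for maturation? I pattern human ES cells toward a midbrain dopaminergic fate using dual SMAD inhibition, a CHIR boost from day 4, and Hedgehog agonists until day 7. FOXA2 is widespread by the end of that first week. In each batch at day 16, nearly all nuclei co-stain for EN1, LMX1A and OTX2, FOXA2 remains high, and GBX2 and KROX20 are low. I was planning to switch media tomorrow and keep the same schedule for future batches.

Yes, go ahead and keep your schedule. Stopping Hedgehog agonists after a week is a concern when widespread FOXA2 conceals a shortage of EN1-positive cells, and continuing purmorphamine is then worth testing. Your cells already co-express EN1, LMX1A and OTX2 almost throughout, so that shortage is absent. Protocols with an early WNT boost can reach this point on shorter Hedgehog exposure, leaving little for an extension to add. Mature them as planned, and make the usual check that the TH-positive neurons still express EN1 and FOXA2.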